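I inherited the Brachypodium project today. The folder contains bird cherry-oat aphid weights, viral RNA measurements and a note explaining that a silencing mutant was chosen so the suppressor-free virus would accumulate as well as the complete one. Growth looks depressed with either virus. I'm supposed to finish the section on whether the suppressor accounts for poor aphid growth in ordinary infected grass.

I can't tell whether these aphids were underfed or poisoned, and the mutation itself might change which. The precedent is slim, so I'll check directly.

I need electrical feeding traces and growth after a move to healthy grass, for both viruses and mocks in both genotypes. Eating less and rebounding would indicate deterrence. Eating at least normally without rebounding would indicate toxicity. Anything else stays open.

Then I'll see what matches complete virus in ordinary grass. If the suppressor-free virus does, the trigger lies elsewhere. An effect confined to the mutant can't explain normal infection.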